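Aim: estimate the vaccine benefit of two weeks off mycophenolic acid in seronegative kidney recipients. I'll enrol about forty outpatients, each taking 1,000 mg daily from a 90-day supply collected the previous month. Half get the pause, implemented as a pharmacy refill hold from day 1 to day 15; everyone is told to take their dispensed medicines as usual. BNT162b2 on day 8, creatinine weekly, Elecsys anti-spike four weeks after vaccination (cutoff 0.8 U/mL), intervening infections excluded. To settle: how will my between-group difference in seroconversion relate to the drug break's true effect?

Let's follow a lymphocyte in a patient assigned to the pause. To expand after vaccination it needs guanine nucleotides, and mycophenolic acid blocks their synthesis. It only gets relief if the patient stops swallowing tablets, after which the drug would largely clear within a few days.

So does the patient stop? We have held refills, but a 90-day supply was collected the previous month, leaving roughly 30 to 60 days of tablets at home. We have also told everyone to take their dispensed medicines as usual. For the hold to matter, that supply would have to run out within our two weeks, and it won't. Continued dosing is exactly what a fully adherent patient will do.

Our lymphocyte therefore sees its usual drug on day 1, meets vaccine antigen around day 8 while still inhibited, and tries to divide under the same inhibition. On day 15 the hold lifts unnoticed. Four weeks after vaccination, Elecsys correctly measures antibody in two equally treated groups. Stable creatinine would tell us nothing about the safety of a break either.

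We should expect a seroconversion difference of zero apart from chance, whatever the true benefit, because no break took place. To estimate that benefit, we need the transplant team to explicitly instruct the pause group to stop mycophenolic acid on day 1 and restart on day 15, continuing their other immunosuppressants. We should collect or set aside those tablets, confirm washout with a drug level before vaccination on day 8, and keep monitoring the graft.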